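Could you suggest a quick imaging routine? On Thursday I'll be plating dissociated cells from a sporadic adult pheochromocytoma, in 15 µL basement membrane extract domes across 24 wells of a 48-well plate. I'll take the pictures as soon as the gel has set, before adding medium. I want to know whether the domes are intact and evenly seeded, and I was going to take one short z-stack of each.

One stack per dome is the right plan. Imaging only the dome misses organoids later in these cultures, when they emerge outside the matrix from about two weeks onward. Your pictures come straight after the gel sets, before any outgrowth, so the dome holds what you want to assess.

Frame each dome, focus from its base to its top, and use the same illumination and step size for every well. Note broken domes, bubbles and large clumps, and compare cell density between wells. Then add the medium and put the plate in the incubator.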